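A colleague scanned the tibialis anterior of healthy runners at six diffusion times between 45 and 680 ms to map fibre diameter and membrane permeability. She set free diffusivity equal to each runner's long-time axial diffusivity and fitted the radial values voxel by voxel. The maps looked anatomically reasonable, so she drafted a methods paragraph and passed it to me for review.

Reasonable-looking maps arise almost automatically from the random permeable barrier model, even with random parameters. Her free diffusivity, D0, is probably too high, biasing diameter downward and permeability upward. She should fit region-averaged radial curves with all three parameters free and find the cohort's ratio of D0 to mean axial diffusivity above 50 ms, likely near 0.9. She should then remap with D0 at that fraction of each runner's axial mean, bounding the membrane time scale around the regional estimates. Only diameter merits interpretation, because permeability will largely follow those settings.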